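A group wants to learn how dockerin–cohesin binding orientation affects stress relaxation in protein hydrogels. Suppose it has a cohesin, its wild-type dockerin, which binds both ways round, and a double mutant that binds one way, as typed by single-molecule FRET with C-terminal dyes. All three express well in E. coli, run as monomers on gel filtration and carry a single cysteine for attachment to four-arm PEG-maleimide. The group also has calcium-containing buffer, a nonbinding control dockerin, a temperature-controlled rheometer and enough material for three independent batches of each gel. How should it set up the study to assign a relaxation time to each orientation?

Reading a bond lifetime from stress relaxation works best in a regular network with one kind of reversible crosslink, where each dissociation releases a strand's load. Before the mutant gel is treated that way, it is worth asking whether the protein that was typed is the protein being used. FRET examined the mutations together with a C-terminal dye, and the gel has no dye. A label sits in different surroundings in each orientation, so it could erase a pose that the mutations merely weaken, even though both poses survive in labeled wild type. The supposedly absent orientation might therefore be common in the gel, and rheology would not identify it.

The group should first measure orientation fractions without dyes, for example by single-molecule pulling from the attachment cysteines, after confirming that wild type gives two distinguishable classes of trace. Comparing labeled and unlabeled mutant there would isolate the dye's contribution. Small-strain relaxation can then be measured on three matched batches, alongside the nonbinding control. If the unlabeled mutant binds one way, its time describes that orientation in the mutant background. Otherwise both gels should be reported as mixtures, with no time assigned to either orientation.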